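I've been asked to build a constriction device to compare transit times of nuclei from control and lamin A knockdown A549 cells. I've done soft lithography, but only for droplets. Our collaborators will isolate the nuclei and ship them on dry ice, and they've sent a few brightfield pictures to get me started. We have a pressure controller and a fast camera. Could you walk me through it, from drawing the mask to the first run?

Get a trial shipment before drawing the mask, and ask about the freezing medium and whether the pictures show fresh nuclei. Nuclei frozen in concentrated glycerol can stay roughly a quarter narrower, and possibly stiffer, even back in their original buffer. Yours may differ, so design from thawed measurements.

1. Have both lines frozen identically with cryoprotectant. Measure 100 thawed nuclei each in running buffer, at your working delay after thawing, and confirm knockdown.

2. Draw separate devices with gaps of 40, 55 and 70% of the median thawed diameter, about 20 µm long, with tapered entrances. Add 30 µm approach channels, an upstream pillar filter and a bypass to steady the pressure.

3. Order a chrome mask, since film is unreliable at these widths. Make the SU-8 slightly taller than your larger nuclei, probably 15 µm.

4. Cast, measure the gaps and plasma bond. Skip the hydrophobic droplet treatment, fill immediately and block with 1% BSA for 30 minutes.

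5. Strain nuclei through 20 to 30 µm mesh and load about a million per mL. Start near 10 mbar, adjust until controls take 20 to 200 ms, then hold that pressure. Record at 1,000 frames per second, backflushing clogs.

6. Collect a few hundred transits per line from each of three preps, alternating order. Compare at matched diameters and storage history, since size strongly affects transit. Knockdowns should pass faster.

Compare fresh and frozen nuclei once. If freezing blurs the difference, have cells shipped and isolate locally, rechecking gap sizes against the fresh nuclei.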